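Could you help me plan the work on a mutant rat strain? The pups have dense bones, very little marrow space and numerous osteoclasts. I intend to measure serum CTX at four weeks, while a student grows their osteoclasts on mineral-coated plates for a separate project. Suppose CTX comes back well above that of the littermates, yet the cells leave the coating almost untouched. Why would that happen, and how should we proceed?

That combination occurs in mice with global Snx10 deficiency, where CTX can be around two and a half times normal despite barely resorbing osteoclasts. Practical experience extends it to Ae2, Clc-7 and cathepsin K mutant mice, but your rats need their own check.

The cause has not been established. An enlarged bone surface might hold so many feeble osteoclasts that their total output exceeds normal. Alternatively, low calcium, high parathyroid hormone and rickets might increase collagen breakdown.

Measure CTX in about six mutants and six wild-type littermates. Given the lack of marrow space, take spleen precursors from both groups. Differentiate equal numbers on bone slices, which test collagen digestion as well as mineral removal, and compare pit volume per osteoclast. Start again if the controls scarcely resorb. This will reveal a mismatch, though it won't choose between the explanations. Don't substitute a CTX to TRAcP 5b ratio, because the defect may reduce TRAP release too.

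If the pits are normal, read CTX only with histology. If mutant cells form but dig poorly, call them defective and stop grading them by serum.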